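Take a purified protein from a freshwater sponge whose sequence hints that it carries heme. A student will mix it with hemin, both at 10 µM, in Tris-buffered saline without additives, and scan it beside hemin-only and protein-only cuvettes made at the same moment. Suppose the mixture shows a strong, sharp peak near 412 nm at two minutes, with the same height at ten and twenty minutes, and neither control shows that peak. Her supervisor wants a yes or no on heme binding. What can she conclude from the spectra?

Most people would subtract the controls and read the answer from the remaining peak, and that is correct here.

Absorbances add, so each buffer-corrected spectrum of the mixture contains contributions from free protein, free hemin, and any complex. Define the difference at time t as

ΔA(t) = A(mixture, t) − A(hemin alone, t) − A(protein alone, t).

If the components do not interact, ΔA is zero. For a single kind of complex, ΔA is approximately its concentration multiplied by the path length and by the change in absorption coefficient on binding.

An early zero is therefore ambiguous, because the absorbing species could still be on its way. This happens with Shewanella oneidensis HtpA, whose peak takes more than four hours to emerge without reductant and is faster and larger with 5 mM dithiothreitol. That is why a negative quick scan calls for six hours of observation with and without dithiothreitol.

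The sponge protein's ΔA is already large at two minutes and stays constant, so no delay is hiding its signal. She should report that it binds heme and finish there.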